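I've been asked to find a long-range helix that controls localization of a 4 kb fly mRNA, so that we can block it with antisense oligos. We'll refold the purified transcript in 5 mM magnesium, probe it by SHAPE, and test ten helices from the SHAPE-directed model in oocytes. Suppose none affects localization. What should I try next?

Any further candidates from that model would have passed the same entrance requirement as the first ten. A requirement suited to ordinary positives keeps excluding the same unusual ones. Microbiologists meet this when sorting gut bacteria with a sugar-binding protein: dropping species undetected before sorting loses real binders that were merely rare.

My rare binder would be a helix that seldom forms in the tube, probably because it is fleeting or needs a protein. Its strands would react, the software would penalize it, and I might wrongly decide that localization needs no distant pairing.

SHAPE describes the dominant refolded conformation and can hide functional pairings. The evidence is thin, but more sampling or slightly different parameters may not recover them. So I'll also fold by thermodynamics alone, with no distance limit, and test shared, SHAPE-only and thermodynamics-only helices, ranked by pairing probability within each class. Reactive strands and local partners won't count against the last group. For each candidate, I'll mutate either strand, then look for restored localization in the compensatory double mutant.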